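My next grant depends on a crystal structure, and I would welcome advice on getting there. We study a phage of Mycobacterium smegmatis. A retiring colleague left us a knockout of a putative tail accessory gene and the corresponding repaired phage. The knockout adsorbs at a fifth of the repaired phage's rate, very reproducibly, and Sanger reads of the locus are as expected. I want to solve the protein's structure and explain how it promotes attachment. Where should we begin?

The customary route is to accept the repaired phage as proof of function and move on to purifying protein. Its flaw is the untested assumption that the two phages are identical outside the locus. Picking plaques fixes stray variants, propagation adds others, and freezer tubes get mixed up. Even a careful laboratory's pair can end up a dozen or more protein changes apart. One change in another tail gene could slow adsorption just as reproducibly, leaving you with the structure of the wrong protein.

Begin by sending the actual lysates from your adsorption assays for whole-genome sequencing. Include the parent if you have it, and avoid growing them on.

Next, map everything against one reference. Look for point changes, small insertions and deletions, larger losses and DNA from other phages. Check that the knockout ends where the records say, and note any repeats you cannot resolve.

For each variant, write down what it does to the protein and divide the reads supporting it by all reads covering that position. A fraction well between zero and one suggests a mixed lysate.

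Then set the two phages side by side, which is the step that decides the project. A true repair should retain virtually every near-fixed variant that the knockout carries outside the locus. Variants found in both cannot by themselves explain the slow attachment, but those found in just one might.

If only the knockout distinguishes them, or distinguishes the mutant from its sequenced parent, consider effects on neighbouring genes and then start expression trials. Otherwise, make and sequence a fresh pair from one clone and retest it. Alternatively, check that independent knockouts adsorb slowly while several intact strains do not. A suspect variant also present in a normally adsorbing strain is unlikely to be the whole explanation.

Many stray mutations do nothing detectable, so your idea may well survive. For now, the grant should give the fivefold difference and say that only the locus has been verified, leaving other mutations possible.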